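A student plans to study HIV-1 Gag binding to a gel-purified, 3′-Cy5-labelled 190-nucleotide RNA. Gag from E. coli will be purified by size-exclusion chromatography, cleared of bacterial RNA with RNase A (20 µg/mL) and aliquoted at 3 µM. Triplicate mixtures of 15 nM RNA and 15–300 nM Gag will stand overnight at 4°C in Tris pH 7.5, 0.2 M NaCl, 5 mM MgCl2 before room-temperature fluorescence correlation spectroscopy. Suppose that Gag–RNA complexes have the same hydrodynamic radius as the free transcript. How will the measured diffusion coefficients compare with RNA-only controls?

I start from the Stokes–Einstein relation: at the same temperature and viscosity, equal hydrodynamic radii give equal diffusion coefficients. Gag at 300 nM is only about 0.02 mg/mL, far too little to change the viscosity. But the instrument follows whatever carries the Cy5, so I need the transcript to survive the night.

What bothers me is the order of purification. RNase A goes in after size exclusion, and nothing described removes or inhibits it. Diluting 3 µM Gag to 15–300 nM carries over 0.1–2 µg/mL of enzyme, or roughly 7–150 nM, against 15 nM RNA. That is between half an enzyme molecule and ten per transcript.

Could the conditions protect the RNA? Cold, salt and magnesium-stabilised folding will slow cleavage, but RNase A remains active, and each enzyme would need only a few turnovers all night. Gag might shield some stretches, but I can't see it covering every exposed pyrimidine. One cut near the 3′ end puts the dye on a tiny fragment. Meanwhile, the RNA-only controls receive no RNase and stay intact.

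As a rough estimate, the transcript has a hydrodynamic radius of 4–5 nm and a short labelled fragment about 1 nm, so digestion could raise the diffusion coefficient severalfold. Because the RNase dose rises with Gag, this could easily pass for Gag-induced compaction.

I therefore expect the Gag mixtures to show higher diffusion coefficients than the controls, because their RNA has been degraded, with the effect possibly near its maximum even at the lowest dose. I would remove bacterial RNA with high salt or polyethyleneimine instead, or digest before further purification and verify that the final protein is nuclease-free. Once a denaturing gel shows full-length Cy5 RNA after overnight incubation with Gag, the coefficients should match.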